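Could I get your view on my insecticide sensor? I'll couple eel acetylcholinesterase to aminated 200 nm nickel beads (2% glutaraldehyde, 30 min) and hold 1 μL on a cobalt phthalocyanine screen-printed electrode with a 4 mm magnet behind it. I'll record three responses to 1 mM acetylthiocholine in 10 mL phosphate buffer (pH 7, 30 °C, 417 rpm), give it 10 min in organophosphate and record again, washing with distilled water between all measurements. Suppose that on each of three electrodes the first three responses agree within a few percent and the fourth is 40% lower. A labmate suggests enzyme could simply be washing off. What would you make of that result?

I start by asking what wash-off would look like. Losing enzyme or whole beads would lower the current just as inhibition does, so the suggestion is fair. But the first three measurements already include washing and stirring, and they agree within a few percent. Loosely held material usually leaves fastest at the start, whereas here the loss would have to jump to 40% at the fourth measurement on all three electrodes. With covalent coupling and a magnet holding the beads, I find that unlikely.

The one thing I see those baselines not fully covering is the ten-minute soak, including any solvent carrying the insecticide. Yet eel acetylcholinesterase should be stable for that long near pH 7 and 30 °C, and leakage fast enough to remove 40% should have shown up between the earlier readings. I would only suspect the solvent if it were present at several percent or more.

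I would read this as roughly 40% inhibition by the organophosphate, which phosphorylates the active-site serine and so keeps the response low after washing. A ten-minute soak in matching solvent without insecticide would document that for your labmate, and I would expect it to change the response by only a few percent.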